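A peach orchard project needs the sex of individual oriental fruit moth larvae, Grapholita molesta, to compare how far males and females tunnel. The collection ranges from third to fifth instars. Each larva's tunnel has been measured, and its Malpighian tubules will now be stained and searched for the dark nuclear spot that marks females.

Females carry a W chromosome, and growing tubule nuclei accumulate copies of it. A spot appears only if those copies condense together, so more copies need not mean better visibility. In G. molesta, the spot is clear in third instars but relatively small in fifth instars, and in the related Lobesia botrana it can disappear. Adults of both show fragments. A well-stained blank from an old larva thus has two possible sources, a male or a female with an inconspicuous spot. It follows that you should score young larvae against known females of their age and sex older ones by their testes or ovaries.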